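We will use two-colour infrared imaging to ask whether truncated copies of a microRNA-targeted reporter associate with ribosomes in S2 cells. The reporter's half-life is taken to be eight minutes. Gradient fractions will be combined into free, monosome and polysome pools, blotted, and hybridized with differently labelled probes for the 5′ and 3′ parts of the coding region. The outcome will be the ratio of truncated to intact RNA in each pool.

Cultures will receive 5 µg/mL actinomycin D at time zero and 100 µg/mL emetine at ten minutes, with harvest at twenty. On conventional S2 gradient Northerns, emetine by itself leaves an unstable reporter's fragments faint, while about one half-life of prior shutoff makes them prominent. We expect the same with pooled fractions and fluorescent probes, and will check against a vehicle-pretreated culture on the same membrane.

Shorter species found only in the 3′ channel will be scored as lacking their 5′ ends, and ratios will be calculated within that channel. Scan settings will allow for a reduced intact band. A mutated-site reporter will test microRNA dependence.

The likely reason for the enrichment is that existing transcripts keep decaying without being replaced. Accumulation against arrested ribosomes during emetine treatment may also contribute, to an extent that is not established. This limits interpretation, so ratios will be reported as properties of treated cells. It does not alter the harvest schedule, and the primary analysis will use the shutoff samples.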